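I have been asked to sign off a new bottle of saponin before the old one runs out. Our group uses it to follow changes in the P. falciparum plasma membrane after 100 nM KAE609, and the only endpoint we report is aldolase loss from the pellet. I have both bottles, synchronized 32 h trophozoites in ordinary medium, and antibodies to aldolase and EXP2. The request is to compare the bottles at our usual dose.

Blocking PfATP4 makes cholesterol build up in the parasite plasma membrane, which lets saponin release cytosolic proteins. They escape with differing ease, so I should consider whether our usual dose is enough for this job.

It would be doubtful if I were using aldolase to vouch for another protein. A second cytosolic enzyme can stay partly behind at 100 nM and be mistaken for an organellar pool, which is why localization work calls for 1 µM. Here, though, aldolase is itself the endpoint. Nobody will infer a location from whatever else remains, so 100 nM is the right condition to test.

I will treat matched aliquots with vehicle or drug for two hours, giving each bottle its own pair. Then I will add saponin directly to 0.05%, wash twice in PBS, dissolve the pellets in 2% SDS and load equal parasite equivalents.

The new bottle passes if aldolase disappears with drug, stays with vehicle, and EXP2 holds steady. If both bottles fail, I will look at a smear for rings.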